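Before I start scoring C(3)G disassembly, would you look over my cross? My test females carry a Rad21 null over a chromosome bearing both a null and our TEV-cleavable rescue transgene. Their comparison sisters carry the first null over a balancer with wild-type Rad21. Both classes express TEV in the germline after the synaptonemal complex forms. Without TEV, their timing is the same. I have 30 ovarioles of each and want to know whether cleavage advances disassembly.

A structure can weaken when some of its incorporated subunits are destroyed, even with a wild-type allele present. Induced cleavable/+ sisters can therefore make misleading controls, although findings vary between labs and need checking in each stock.

Your cleavable transgene, however, sits on the chromosome that the comparison sisters did not inherit. They make only wild-type Rad21, so TEV destroys none of it. Confirm the genotypes by the balancer marker, stage the chambers by size, and compare the two groups with a Mann-Whitney test. These sisters are suitable negative controls.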